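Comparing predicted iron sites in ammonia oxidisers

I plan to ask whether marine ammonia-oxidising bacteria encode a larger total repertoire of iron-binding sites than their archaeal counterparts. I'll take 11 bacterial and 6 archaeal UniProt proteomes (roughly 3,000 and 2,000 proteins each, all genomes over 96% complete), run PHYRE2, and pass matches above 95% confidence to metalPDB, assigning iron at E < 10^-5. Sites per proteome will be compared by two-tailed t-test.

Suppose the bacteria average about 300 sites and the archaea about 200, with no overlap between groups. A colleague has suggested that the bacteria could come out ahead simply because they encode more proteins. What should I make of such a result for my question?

The colleague's arithmetic is sound: 300 sites among 3,000 proteins and 200 among 2,000 both come to about one site per ten proteins. Whether that matters depends on the question, which here concerns the total repertoire. Encoding more proteins is one way of having a larger repertoire, so proteome size can account for the difference without making it spurious. Dividing by protein number would answer a separate question about enrichment.

A more direct threat is unequal detection. PHYRE2 and metalPDB rely on known structures, and divergent archaeal proteins may find templates less often. To erase the gap, however, the pipeline would have to recover archaeal sites at only two thirds of the bacterial rate. Some bias is plausible, but the main iron-sulfur, haem and non-haem iron folds are widely conserved. The direction also fits the biology, since the bacteria use haem-rich hydroxylamine oxidoreductase and cytochromes, whereas the archaea rely heavily on copper proteins for electron transfer. Bias is therefore more likely to alter the size of the gap than to create it. Missing sequence matters less still, as 4% incompleteness would cost an archaeon roughly eight sites against a gap of 100.

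The result would support the conclusion that these marine ammonia-oxidising bacteria encode a larger total repertoire of predicted iron-binding sites, by about 100 sites or 50%. It should be reported with the observation that the difference is roughly proportional to proteome size, so there is no sign of enrichment per protein. The claim concerns encoded sites, since cellular iron demand also depends on expression.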